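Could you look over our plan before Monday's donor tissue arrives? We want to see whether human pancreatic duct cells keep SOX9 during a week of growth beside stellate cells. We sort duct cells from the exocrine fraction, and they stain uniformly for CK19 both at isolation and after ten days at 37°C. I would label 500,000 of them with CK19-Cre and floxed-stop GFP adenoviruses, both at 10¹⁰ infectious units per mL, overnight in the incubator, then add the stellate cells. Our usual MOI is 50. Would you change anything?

Cre labelling records only those cells in which the driving promoter is active after the vector arrives. That becomes a difficulty with Amylase-Cre in human acinar cells, which rapidly shut down amylase at 37°C. For them, a night with virus at 4°C preserves the acinar state until they are washed and warmed. Your driver is CK19, and your cells still express it after ten warm days. You have no fading promoter to protect, so go ahead in the incubator.

1. Count the viable sorted cells and plate them in your normal duct medium. Stain a spare aliquot for CK19, SOX9 and amylase to record starting purity. This matters because stray acinar cells can acquire CK19 in culture.
2. Work out the dose as MOI × cell number ÷ titre. For you, 50 × 500,000 ÷ 10¹⁰ gives 0.0025 mL, or 2.5 µL of each stock.
3. Prepare a well with the reporter alone to show any Cre-independent GFP, and another with a constitutive GFP adenovirus to show how well this donor's cells take up vector.
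4. Incubate overnight at 37°C, as you proposed.
5. Wash thoroughly in the morning, then add the stellate cells. Separately, expose some stellate cells to both viruses to confirm that they stay dark with this driver.
6. Continue at 37°C with fresh medium every two days. Around day five, check that you have enough green cells to score.
7. Fix at one week and stain for GFP, SOX9 and nuclei. Report the proportion of green cells that are SOX9-positive, beside the same proportion for labelled duct cells grown alone. Repeat with further donors.

If labelling is sparse, look first at the constitutive control, the titres and viability after sorting. Also bear in mind that adenoviral reporters do not integrate and are diluted by division, so an unlabelled cell may still be of duct origin.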